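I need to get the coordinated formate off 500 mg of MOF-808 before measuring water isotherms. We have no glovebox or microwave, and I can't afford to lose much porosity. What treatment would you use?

I would use warm dilute hydrochloric acid, followed by thorough washing and gentle activation. MOF-808 tolerates this well, and the formate is replaced by water and hydroxide, along with some chloride. Try 50 mg first, and keep another 50 mg untreated for comparison.

- Wash out any DMF with water, then suspend the powder in 1 M HCl, using about 10 mL per 100 mg.

- Hold it at 80 °C for 24 hours, replacing the acid once or twice. Swirl occasionally, since a stir bar grinds the crystals.

- Centrifuge and wash with water until the washings are near the pH of your water and give no cloudiness with silver nitrate.

- Exchange into acetone three times daily for two days, keeping the solid wet throughout. Drying straight from water is the easiest way to lose porosity.

- Evacuate at room temperature for several hours, then ramp slowly to about 80 °C and hold overnight. Strong heating dehydrates the nodes and can damage the stripped framework.

To check removal, digest a few milligrams in 1 M NaOD in D2O, filter off the zirconium solids, and record a proton NMR spectrum with a long relaxation delay. Formate appears near 8.4 ppm, close to the trimesate signal. A fully capped node has three formates per linker, although real samples often have fewer. Repeat the treatment if much remains, and confirm porosity with a powder pattern and nitrogen isotherm.

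If the trial loses more than about 10% of its surface area, use 0.1 M HCl at room temperature over a few days, accepting less complete removal. If chloride would complicate your interpretation, repeated hot water soaks are a slower option. Hot methanol also removes formate, but leaves methoxy groups that need hydrolyzing.

Avoid DMF after treatment, because its hydrolysis puts formate back. Also record the nitrogen isotherm before the water run and again afterward, since water desorption itself can partly collapse the pores.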